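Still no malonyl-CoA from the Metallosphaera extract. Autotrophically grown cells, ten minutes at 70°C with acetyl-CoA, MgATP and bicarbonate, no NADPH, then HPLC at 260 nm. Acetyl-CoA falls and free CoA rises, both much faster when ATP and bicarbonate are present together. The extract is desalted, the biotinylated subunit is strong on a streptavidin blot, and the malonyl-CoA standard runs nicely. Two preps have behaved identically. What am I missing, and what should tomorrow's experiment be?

Your carboxylase is very probably working, and the malonyl-CoA is being hydrolysed to malonate and CoA before you inject. That explains why CoA release is stimulated by ATP and bicarbonate together, and malonate is invisible at 260 nm. An extract thioesterase, chemical breakdown at 70°C or both could be responsible.

Tomorrow I would do the following:

1. Look for malonate itself, which outlasts the thioester. Use 40 mM [¹³C]bicarbonate and sample at 0, 5 and 10 minutes. Dry stopped samples under nitrogen, avoiding hot acid, which decarboxylates malonate. Derivatise with 1:1 MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C. By GC-MS, follow m/z 276 (unlabelled 275), correcting for natural isotopes with a malonate standard. A rise requiring ATP and acetyl-CoA confirms carboxylation qualitatively.
2. Incubate 0.2 mM malonyl-CoA at 70°C with and without extract, omitting the other substrates. Faster loss with extract indicates an enzyme, while equal loss indicates heat. Include a spike into already quenched extract to check recovery.
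3. Sample the complete reaction at 15, 30, 60, 120 and 600 seconds, at both 55°C and 70°C, looking for an early malonyl-CoA peak. Quench in ice-cold acid and keep the vials cold.
4. Add 0.5 mM NADPH to a parallel reaction at 65°C and follow 365 nm, with controls lacking ATP, bicarbonate or acetyl-CoA. Autotrophic Metallosphaera contains malonyl-CoA reductase, which can capture the product as it forms. Reduction through to 3-hydroxypropionate uses two NADPH, and reliable rates may require extra purified reductase.

If heat is responsible, shorter, cooler incubations may suffice. Otherwise, or without GC-MS, use the coupled assay or acetyl-CoA-dependent fixation of radiolabelled bicarbonate into acid-stable material, which counts both malonyl-CoA and malonate.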